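Blotting purified proteins one per lane is meant to identify an antibody's target. Yet I read that a nanobody can need histones H2A and H2B together, leaving both single lanes blank. Cell extract still gives a band, probably because the partners migrate together and reunite on the membrane.

Antigen-coated beads also undersell antibodies. White blood cells can engulf live malaria parasites at antibody doses too low to work on beads, possibly because the dense natural coat gathers antibody better. In both cases, a component tested outside its assembly looks like a poor partner.

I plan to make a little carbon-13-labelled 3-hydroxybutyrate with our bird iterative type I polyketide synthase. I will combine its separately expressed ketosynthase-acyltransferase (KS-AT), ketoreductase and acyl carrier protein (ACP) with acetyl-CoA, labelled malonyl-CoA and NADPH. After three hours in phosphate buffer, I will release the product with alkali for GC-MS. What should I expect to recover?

My ACP resembles the lone histone or the protein on the bead, since it normally works attached to the rest of the synthase. I may recover nothing, waste the label and blame the KS. An excised ACP can take up malonyl normally and still yield no detectable product with its own active KS, possibly because it needs the tether.

The reading would never have suggested the remedy, which is a foreign carrier. Naturally independent *E. coli* holo-ACP can work where new boundaries and conditions fail. That is known only qualitatively, for one bird enzyme, so I cannot forecast a yield.

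My unlabelled pilot will compare both carriers at 100 µM holo protein, with and without 5 µM KS-AT. I will confirm loading and KS priming by mass spectrometry. Should both fail, I will question the KS fragment and try full-length enzyme.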